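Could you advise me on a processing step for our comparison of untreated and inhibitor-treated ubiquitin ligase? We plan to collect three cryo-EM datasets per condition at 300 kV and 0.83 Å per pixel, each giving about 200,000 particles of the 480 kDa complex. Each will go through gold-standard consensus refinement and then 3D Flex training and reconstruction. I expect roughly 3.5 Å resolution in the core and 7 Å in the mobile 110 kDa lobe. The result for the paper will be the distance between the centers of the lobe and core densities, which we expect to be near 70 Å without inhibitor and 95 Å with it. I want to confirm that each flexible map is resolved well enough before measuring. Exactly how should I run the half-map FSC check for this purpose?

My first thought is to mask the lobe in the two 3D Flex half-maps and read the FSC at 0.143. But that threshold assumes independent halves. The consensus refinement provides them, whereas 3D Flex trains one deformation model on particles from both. The nominal resolution could therefore be somewhat optimistic. Does this measurement depend on that number being exact? The expected change is 95 − 70 = 25 Å, more than three times the lobe's anticipated resolution. A domain's center depends on where its bulk lies, and spurious fine detail would barely move it. Even if a reported 7 Å were really 10 Å, I could separate the two positions easily, so I see no reason to alter the processing.

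For every dataset, I would calculate the usual mask-corrected FSC between the unfiltered flexible half-maps, using a roomy, soft-edged mask over both domains, and quote the 0.143 crossing. The same calculation around the lobe alone gives its own figure. Provided that is roughly as expected and the lobe looks like a coherent domain of the right size, I would go ahead.

I would measure the centers in maps filtered to one resolution and compare the three distances from each condition. I am less sure that the lobe will reach precisely 7 Å than that this routine check is enough for your comparison.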